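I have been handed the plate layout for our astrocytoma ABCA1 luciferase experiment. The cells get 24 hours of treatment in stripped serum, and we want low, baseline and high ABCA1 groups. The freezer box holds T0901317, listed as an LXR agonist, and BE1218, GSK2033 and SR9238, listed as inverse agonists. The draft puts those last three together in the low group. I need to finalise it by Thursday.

Reporter signal arises from the coregulators that ligand-bound LXR assembles at the promoter, and close analogues can assemble different ones. Labels and scaffolds therefore cannot set my groups. BE1218 can partially activate this reporter, while GSK2033 and SR9238 suppress it. That evidence is thin and conflicts with earlier reports, so I will titrate everything in our cells, pencilling in BE1218 as intermediate. I will group by 100 × (compound − vehicle)/(T0901317 maximum − vehicle) at our working concentration, keeping the sign, and use SRC1 coactivator recruitment to LXRβ as support.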